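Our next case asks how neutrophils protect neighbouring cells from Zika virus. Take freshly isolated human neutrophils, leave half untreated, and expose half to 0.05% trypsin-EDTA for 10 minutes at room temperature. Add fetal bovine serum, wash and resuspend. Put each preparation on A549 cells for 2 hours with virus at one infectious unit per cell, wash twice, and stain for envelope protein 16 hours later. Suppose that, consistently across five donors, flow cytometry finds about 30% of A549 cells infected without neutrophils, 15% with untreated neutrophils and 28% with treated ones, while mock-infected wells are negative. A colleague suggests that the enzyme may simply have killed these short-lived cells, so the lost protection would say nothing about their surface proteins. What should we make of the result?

I'll start with the neutrophils, since their death would indeed spoil the interpretation. Ten minutes of 0.05% trypsin at room temperature is a mild treatment that clips exposed proteins while leaving membranes intact. Serum then inhibits the enzyme, and washing removes it along with the EDTA. Protection falls from 15 percentage points to 2, so, assuming it scales with live cell number, nearly 90% of the neutrophils would have to die or be lost. That is implausible for fresh cells needed for only two more hours. Their spontaneous apoptosis comes mostly later and affects both preparations.

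Next I follow the virus. During those two hours it can enter A549 cells, stay in the medium, or be bound or inactivated by neutrophils. The washes remove free virus and most neutrophils. Envelope staining 16 hours later therefore mainly reports infection established while the neutrophils were present, and the negative mock wells argue against background staining.

Finally, I consider the denominator. Could untreated neutrophils stick through the washes and be counted as uninfected A549 cells? Halving the percentage would take about one neutrophil for every A549 cell in the gate, and they are much smaller and readily excluded by scatter.

I read the result as showing that neutrophils roughly halve infection and that this protection very likely depends on trypsin-sensitive surface proteins. Killing is an unlikely explanation, which a viable count after treatment would easily document. The experiment leaves open which proteins matter and whether they act on the virus or through contact with the A549 cells.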